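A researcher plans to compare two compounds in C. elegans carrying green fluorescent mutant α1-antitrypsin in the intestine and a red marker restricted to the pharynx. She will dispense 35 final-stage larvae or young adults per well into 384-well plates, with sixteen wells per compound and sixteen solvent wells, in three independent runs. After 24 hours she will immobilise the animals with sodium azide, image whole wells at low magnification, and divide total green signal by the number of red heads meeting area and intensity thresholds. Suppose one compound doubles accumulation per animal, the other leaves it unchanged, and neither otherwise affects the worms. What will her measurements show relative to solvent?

Total green signal depends on the number of animals and the accumulation in each. The red pharyngeal marker provides a count independent of intestinal accumulation, so dividing by it corrects for variation in dispensing.

That count could be distorted if touching heads were merged or young larvae were counted as adults. However, a well has roughly 10 mm² of floor, and 35 pharynxes at roughly 0.003 mm² each cover only about 1% of it. Bodies may cross, but heads will coincide only occasionally. Any offspring hatching within 24 hours will be tiny, with small, dim pharynxes that the area and intensity thresholds exclude, and they will contribute little green signal. Moreover, a counting error would have to differ between treatments to change the fold difference. All wells receive the same number and stage of animals, and neither compound alters growth, behaviour or reproduction. An undercount of 5%, for example, would inflate every group equally and cancel in the comparison with solvent.

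Occasional miscounts will therefore add only modest scatter, which sixteen wells per condition in each of three runs will average down well below a twofold effect.

Her measurements will show about twice the solvent value of background-corrected green signal per head for the active compound, and about the same value as solvent for the other.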